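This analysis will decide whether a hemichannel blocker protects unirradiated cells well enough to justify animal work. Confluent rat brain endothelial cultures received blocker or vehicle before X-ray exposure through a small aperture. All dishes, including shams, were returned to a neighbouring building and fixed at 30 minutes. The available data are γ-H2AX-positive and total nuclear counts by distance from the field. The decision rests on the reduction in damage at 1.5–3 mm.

A quick comparison of these counts could reject a useful drug. Transport can itself reduce distant bystander damage, leaving less for the blocker to prevent. The likely cause is that mixing dilutes the local messengers with which cells renew the signal. Shams lack that signal and cannot correct for its loss.

The decision will therefore use new cultures. Blocker or vehicle will be added before exposure, and dishes will remain warm and unmoved, in the same medium, until fixation at 30 minutes. Parallel dishes will make the original journey. Every combination of treatment and handling will have matched shams.

Excess damage at 1.5–3 mm will be 100 × positive nuclei / total nuclei, minus the sham percentage. Protection will be vehicle excess minus blocker excess in stationary dishes. Handling bias will be stationary excess minus transported excess in vehicle dishes.

Because the movement effect is sparsely documented, we will apply no correction factor and will report existing damage scores as probable underestimates. Any protection may also reflect drug action on the irradiated cells.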